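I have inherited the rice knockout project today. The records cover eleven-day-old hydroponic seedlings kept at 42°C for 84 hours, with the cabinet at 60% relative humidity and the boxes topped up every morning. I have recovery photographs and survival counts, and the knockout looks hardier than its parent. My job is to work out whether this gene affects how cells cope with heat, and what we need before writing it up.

Counts like these come from heat injury and drying acting together. Shoots dehydrate whenever transpiration outruns uptake, however full the boxes are, so my knockout might simply leak less water.

The air's vapor pressure deficit is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100) kPa, with T in °C. Our settings give about 3.3 kPa, over twice the value at 28°C.

Above all, I need both genotypes heated at 60% and near saturation. I expect more survivors in humid air, despite the lost evaporative cooling. If the gap narrows, water retention is implicated. If some persists, I will check heat shock protein induction within the first half hour.

I'll pilot three and four days so that universal survival cannot erase the gap, then do three independent runs of about 50 seedlings per group, scoring after ten recovery days. I'll also measure stomatal conductance and follow leaf water content for at least 36 hours.

My expectation rests on one cultivar background, so I'll log leaf and solution temperatures. Drier plants dying more without being hotter would support it.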